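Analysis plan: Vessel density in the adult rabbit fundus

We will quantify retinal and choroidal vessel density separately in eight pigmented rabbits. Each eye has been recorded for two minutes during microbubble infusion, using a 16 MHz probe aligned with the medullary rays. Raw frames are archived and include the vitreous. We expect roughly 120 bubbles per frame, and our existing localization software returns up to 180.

We will first reconstruct with and without the 180-detection ceiling, holding other settings constant. Even a ceiling above the bubble count can erase the retina, probably because clutter and noise outrank dim bubbles. Evidence is limited, so we will check each eye. Coherent vessels emerging above vitreous background will identify a processing loss.

Because uncapping admits false localizations, those maps will be diagnostic only. For measurement, we will register frames, filter tissue clutter and subtract the vitreous intensity standard deviation before localizing without a binding ceiling. Acceptance requires distinct layers and nearly empty vitreous.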